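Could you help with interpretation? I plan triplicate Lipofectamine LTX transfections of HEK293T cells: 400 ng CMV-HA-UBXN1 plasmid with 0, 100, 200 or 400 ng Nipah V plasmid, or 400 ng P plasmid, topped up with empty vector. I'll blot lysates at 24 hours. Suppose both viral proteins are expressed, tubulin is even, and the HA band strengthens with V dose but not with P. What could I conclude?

My first question is whether V could lift expression from any co-transfected plasmid. Lipid and DNA can stress cells as well as deliver a gene, and V antagonises innate signalling, so it might relieve a brake on expression. Tubulin, being endogenous and long-lived, wouldn't reveal that. But there would have to be a substantial brake to release, and HEK293T cells have very little cGAS–STING response to DNA. P also shares V's STAT1-binding region and does nothing here. V's unique C-terminus does inhibit MDA5, but I see no strong RNA stimulus for that pathway. A general boost therefore seems unlikely to explain a clear dose response.

Next I wonder about the empty vector. It keeps total DNA, and so the lipid-to-DNA ratio, constant, but its promoter can compete for transcription factors. With matching backbones, that competition barely changes across the series. Replacing it with a translated gene should, if anything, lower HA-UBXN1, and the P lane makes the same replacement.

Lysis buffer also selects what I see, since V could move UBXN1 out of a discarded pellet. That would need a large insoluble pool of a mainly soluble protein, which a small HA tag is unlikely to create. Lysing directly in SDS avoids the question.

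I would conclude that V dose-dependently raises steady-state HA-UBXN1, whereas P does not. If their expression is comparable, that implicates V's unique C-terminal domain. Stabilisation is a plausible explanation, but the blot doesn't establish slower degradation, binding or an effect on endogenous UBXN1. I'd follow with a cycloheximide chase, including CMV-GFP to confirm selectivity.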